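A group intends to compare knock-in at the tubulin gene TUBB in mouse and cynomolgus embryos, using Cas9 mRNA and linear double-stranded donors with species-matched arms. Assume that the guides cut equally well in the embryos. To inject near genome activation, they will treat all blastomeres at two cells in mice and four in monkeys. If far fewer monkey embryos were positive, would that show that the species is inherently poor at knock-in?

Unequal cutting is the obvious suspect, but the guides are equally active. The subtler difficulty is that aligning two species on one developmental event does not align everything else, so an apparently fair comparison may catch one at its best and the other at its worst.

That is likely here. Late 2-cell injection favours mice, whereas cynomolgus embryos respond best as zygotes, much less well at two cells and least at four. The cause is unresolved and the size of the effect uncertain, but the design would probably understate what monkey embryos can do.

The group should inject monkey zygotes, using 1–3 pl once both pronuclei are visible. To raise the rate further, they should transiently deplete POLQ with 100 ng/µl CasRx mRNA and three or four guides at 50 ng/µl each. In both species, this treatment should be compared with control guides within each collection, over three or more rounds.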